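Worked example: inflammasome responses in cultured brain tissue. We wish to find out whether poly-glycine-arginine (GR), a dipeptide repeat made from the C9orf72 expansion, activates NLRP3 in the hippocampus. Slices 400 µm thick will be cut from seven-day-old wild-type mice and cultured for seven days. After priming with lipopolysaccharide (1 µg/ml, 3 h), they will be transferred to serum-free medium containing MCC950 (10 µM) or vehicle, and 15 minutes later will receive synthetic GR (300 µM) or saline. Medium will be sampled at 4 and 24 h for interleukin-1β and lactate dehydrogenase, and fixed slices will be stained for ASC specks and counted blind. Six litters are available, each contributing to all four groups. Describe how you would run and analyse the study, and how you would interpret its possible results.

The litter is the experimental unit, so randomise each litter's slices across the four groups, keep slice number and medium volume constant, and average replicates to give n = 6. Analyse log-transformed interleukin-1β with GR, MCC950 and time as factors, accounting for litter and repeated sampling. Treat lactate dehydrogenase and specks per unit area similarly. The key comparison is the GR-by-MCC950 interaction.

Could any peptide at 300 µM provoke a response? Soluble peptides do not generally activate NLRP3, and both the saline and GR groups are already strongly primed, so trace endotoxin should add little. Simple tissue damage could spill lactate dehydrogenase and pro-interleukin-1β, but MCC950 would not prevent that. If GR injures membranes and thereby triggers NLRP3, that still answers our question. Whether other cationic peptides do the same is a separate matter.

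Increased interleukin-1β and specks that persist with MCC950 would suggest another inflammasome, while leakage without specks would suggest direct toxicity. No increase would mean no detectable activation under these conditions. If MCC950 also lowers lactate dehydrogenase, NLRP3 contributes to cell death, which is easiest to judge at 4 h, before background damage accumulates.

If GR raises both interleukin-1β and ASC specks, and MCC950 returns them towards baseline, conclude that GR at this concentration activates NLRP3 in primed hippocampal slices.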